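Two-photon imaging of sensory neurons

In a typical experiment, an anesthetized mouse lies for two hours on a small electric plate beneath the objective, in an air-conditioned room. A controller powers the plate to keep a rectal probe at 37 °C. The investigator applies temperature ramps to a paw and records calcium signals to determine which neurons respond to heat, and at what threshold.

Measure the temperature between skin and plate, directly over the heating element, once the core is stable. The controller replaces body-wide heat loss through one small patch, so a normal rectal reading can conceal noxious contact. Floor-heated scanner cradles can reach 44–47 °C while the back remains near 35 °C. Plates obey the same heat balance, although the excess depends on the rig. If contact exceeds about 39 °C, enclose the animal in air near 36 °C, then confirm that belly, back and core lie within about 0.5 °C of target.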